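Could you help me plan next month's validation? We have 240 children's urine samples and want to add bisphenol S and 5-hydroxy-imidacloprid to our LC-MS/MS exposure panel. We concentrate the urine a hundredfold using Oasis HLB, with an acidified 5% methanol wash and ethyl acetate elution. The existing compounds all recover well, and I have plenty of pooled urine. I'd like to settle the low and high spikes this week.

Run HLB alongside Bond Elut Plexa first, and leave the spike levels open until you have the results. Your two additions are likely to pull in opposite directions. With an acidic wash and ethyl acetate, HLB can lose much of the bisphenol S while recovering the imidacloprid metabolite fully. Plexa should help bisphenol S but may lose four-fifths or more of that polar neutral. These expectations have little replication behind them, and your current compounds cannot confirm them.

Start by preparing blanks, three pre-extraction spikes and three post-extraction spikes per sorbent, using your pool and the complete panel. Bisphenol S is common in urine, so use its labeled analog if you find it there.

For each compound, divide the pre-extraction area by the post-extraction area and multiply by 100. That is its recovery. Investigate interference if it greatly exceeds 100%.

Keep the liquid from loading and washing, and elute each cartridge again with methanol or ammoniated methanol. Inject all three fractions. Material in the load or wash was not held well enough, while material in the second eluate was held too tightly.

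Next, choose the extraction. If bisphenol S is staying on HLB, a different eluent might let you keep both additions, although that needs testing. If nothing suits both, prioritize whichever needs more sensitivity and give the other its own labeled standard. Raising its spike would not make it detectable in the children.

Then try washes containing 10%, 15% and 20% methanol, keeping the strongest that causes no loss. Watch weak bases, which can disappear within one step.

Finish by checking low-concentration precision and measuring the matrix factor, post-extraction area divided by solvent standard area, in dilute and concentrated urines. At hundredfold concentration, suppression can take nine-tenths of a signal or more. Set both spikes using recovery multiplied by matrix factor.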